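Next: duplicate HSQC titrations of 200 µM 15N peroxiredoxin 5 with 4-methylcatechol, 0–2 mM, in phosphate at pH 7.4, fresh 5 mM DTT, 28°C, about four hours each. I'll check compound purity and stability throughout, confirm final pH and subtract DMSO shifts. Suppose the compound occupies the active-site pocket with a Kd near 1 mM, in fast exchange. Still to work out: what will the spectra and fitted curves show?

In fast exchange, each amide gives one peak at the population-weighted average of its free and bound positions, so its displacement tracks occupancy. The protein concentration is a fifth of Kd, so I should fit with the quadratic binding equation to allow for ligand depletion. Expected occupancies are roughly 15% at 0.2 mM ligand, 30% at 0.5 mM, 48% at 1 mM and 65% at 2 mM.

Could the catechol oxidize to a quinone and modify the active-site cysteine? That would need appreciable oxidation within four hours despite fresh DTT in a 25-fold excess over protein, which is unlikely, and the stability checks would reveal it. The pH check and DMSO subtraction cover the other ordinary sources of peak movement.

Reaching about two-thirds occupancy gives enough curvature to fit Kd, although the fully bound shifts will be extrapolated. Fitting the responsive residues together with one shared Kd will improve the precision.

The spectra should therefore show a subset of peaks moving progressively along straight lines, with little broadening and no separate bound peaks. These will map to the pocket around Cys47 and its neighbouring loops, while most other peaks barely move. The curves will bend smoothly but still be rising at 2 mM, with fitted maximum shifts about 1.5 times the largest observed. Both titrations should give a Kd near 1 mM.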